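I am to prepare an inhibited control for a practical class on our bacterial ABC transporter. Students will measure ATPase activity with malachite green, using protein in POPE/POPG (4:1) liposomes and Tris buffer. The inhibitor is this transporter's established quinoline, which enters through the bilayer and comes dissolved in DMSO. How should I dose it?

The drug has a layer to get through before it can act, and a layer that admits little makes any target seem resistant. Coarse cellulose yields too little sugar on acid digestion, probably because the acid is slow to soak in. This quinoline has such a difficulty in DMPC/DMPA, where it takes about a 300-fold excess, possibly because it penetrates poorly. A modest dose there would show the class almost nothing.

That requires an unfavourable bilayer, however. Mine is POPE/POPG, the native-like mixture in which a tenfold excess substantially inhibits this very protein.

I'll therefore add the usual ten molecules per transporter, preincubate for an hour at room temperature, and give the uninhibited tubes the same amount of DMSO.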